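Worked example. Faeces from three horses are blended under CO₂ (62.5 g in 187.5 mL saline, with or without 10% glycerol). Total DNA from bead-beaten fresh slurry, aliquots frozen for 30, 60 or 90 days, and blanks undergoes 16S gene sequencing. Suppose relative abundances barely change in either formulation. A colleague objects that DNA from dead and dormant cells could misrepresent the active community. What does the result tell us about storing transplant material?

I start with what happens to a bacterium killed by freezing. Its membrane may rupture, but its DNA stays in the tube, and very little of that degrades while frozen. Bead beating whole slurry then recovers 16S genes from the dead along with the living. I would therefore expect much the same profile whether most cells survived or most died.

Could the colleague's concern be large enough to matter? Dormancy troubles me little, since dormant cells may revive in the recipient. Death is different. Ice formation, concentrated solutes and oxygen exposure during thawing can kill a substantial fraction of gut bacteria, and they do so unevenly, with spores generally faring better than many Gram-negative anaerobes. Blending under CO₂ limits oxygen damage during preparation but offers no protection from ice. A genus making up 10% of the community could lose 99% of its viable cells and still supply about 10% of the reads.

The agreement between formulations doesn't reassure me either. Glycerol is there to protect living cells, and this assay could miss that benefit entirely. The blanks address reagent contamination, which should be minor in material this dense, but they cannot reveal survival.

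I conclude that the relative composition of bacterial DNA is stable for up to 90 days in these slurries, which supports freezing samples for later profiling. The colleague is right, and the result does not establish that the material remains viable or effective, or that glycerol is unnecessary. I would expect the living community to have changed more than the DNA suggests, particularly in saline alone. Before setting a shelf life, I would compare fresh and thawed aliquots by anaerobic viable counts and a functional assay such as fibre fermentation, adding propidium monoazide or RNA-based sequencing as an imperfect guide to which taxa suffer.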